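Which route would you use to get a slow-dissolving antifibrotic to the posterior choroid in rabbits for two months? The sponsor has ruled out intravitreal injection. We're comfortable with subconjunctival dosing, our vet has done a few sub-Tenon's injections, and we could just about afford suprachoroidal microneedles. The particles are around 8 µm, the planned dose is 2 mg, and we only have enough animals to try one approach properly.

I'd use the suprachoroidal route. It places the depot directly against the choroid, and 8 µm particles are too large to be readily cleared, so they can remain for months if dissolution is slow enough. Periocular drug has to cross the sclera while being lost to blood and lymph, which is a particular handicap for a compound that supplies little dissolved drug. With only one attempt, you want a negative result to reflect the drug rather than its delivery.

Give the 2 mg as 50 µL of a 40 mg/mL suspension, or 100 µL at 20 mg/mL if it clogs, accepting more reflux and a larger transient pressure rise. Use an isotonic, low-viscosity vehicle with a little wetting agent to encourage posterior spread. A 30-gauge microneedle about 700 µm long is a reasonable starting point, but confirm the length for rabbits with the supplier. Under general and topical anesthesia, enter perpendicular to the sclera superotemporally, about 4 to 5 mm behind the limbus. Inject slowly once resistance drops, then hold for 30 to 60 seconds.

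Have your vet practice on abattoir or cadaver rabbit eyes with dye, then with the actual suspension. Aggregates and oversized particles are what block needles, so resuspend immediately before dosing and assay what comes out of the tip.

In the study, check pressure and examine the fundus after each injection, ideally with OCT, to confirm placement and exclude vitreous entry. Put most animals at two months, with a few at one to two weeks. Sample the posterior choroid separately from the injection quadrant, remembering that undissolved particles inflate tissue concentrations, so include a histological or pharmacodynamic endpoint.

If practice injections remain unreliable, switch to posterior sub-Tenon's dosing before committing animals, giving 2 mg in about 50 µL through a blunt curved cannula and allowing for its dead space. Keep the volume small because a compact subconjunctival particle depot can deliver more drug into the eye than the same dose spread widely, possibly by losing less to blood and lymph, though this is less certain beneath Tenon's capsule. Sub-Tenon's is also the better choice if the sponsor intends that route clinically. Subconjunctival dosing leaves the depot too far forward.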